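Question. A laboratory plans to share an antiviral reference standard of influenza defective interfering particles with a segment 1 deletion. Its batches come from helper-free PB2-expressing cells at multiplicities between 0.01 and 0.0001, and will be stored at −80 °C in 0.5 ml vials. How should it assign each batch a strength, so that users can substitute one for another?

Model answer. Strength describes a function, whereas routine counts establish only presence. If an extra requirement separates the two, counts exaggerate function. Similarly, stored algae can keep a healthy fluorescence ratio without measurable photosynthetic electron flow.

Here the extra requirement is the interfering segment, so labels based on titre could equate weak and strong vials. Cellular PB2 makes the segment dispensable, and neither plaques nor haemagglutination need track it. The lowest multiplicity can give normal titres, much less interfering RNA and over tenfold weaker suppression, probably because particles lacking it propagate.

Assign strength by suppression of plaque-forming virus in non-complementing cells challenged at 0.01, supported by replicated measurements of deletion-junction RNA and plaque titre.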